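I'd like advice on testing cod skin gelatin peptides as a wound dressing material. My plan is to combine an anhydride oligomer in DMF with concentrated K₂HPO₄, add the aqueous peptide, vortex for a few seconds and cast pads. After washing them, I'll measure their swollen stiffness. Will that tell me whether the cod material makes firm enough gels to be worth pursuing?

Adding peptide last can weaken gelatin peptide gels made with this base, so check the mixing order before judging your material. Cast three pads your way. For another three, mix peptide and K₂HPO₄ thoroughly for at least 30 s, until clear, and add the oligomer last. Make three reference pads with the organic base N-methylpiperidin-3-ol, then compare swollen stiffness.

If everything matches, either order will do. If both phosphate groups are soft, revisit base dose and cure time. If premixing beats your order, adopt it and judge the cod peptides on those pads.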